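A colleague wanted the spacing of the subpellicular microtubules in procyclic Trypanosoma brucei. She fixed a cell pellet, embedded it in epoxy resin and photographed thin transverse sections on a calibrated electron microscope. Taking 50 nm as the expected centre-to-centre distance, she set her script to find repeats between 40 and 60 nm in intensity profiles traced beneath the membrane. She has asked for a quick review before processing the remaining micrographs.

These profiles arise from electrons scattered by stained microtubules in a resin section, so the repeat is one microtubule diameter plus one gap. About 25 nm plus 24 nm gives the roughly 50 nm she expects.

A predicted window becomes risky when cells have been swollen in a gel for expansion microscopy and the prediction comes from multiplying native spacing by the gel factor. Individual structures can expand differently from the gel. The corset then repeats at about 300 nm where a 4.7-fold gel predicts 235 nm, and a broad search has to come before any narrow one.

Her cells are in epoxy resin and were never expanded. Her reference comes from the same kind of imaging as her data, with no expansion factor in between, so the 40–60 nm window is appropriate.

She should go ahead, using stretches where the microtubules are cut squarely and converting pixels with the microscope calibration. She can report the mean spacing and its variation between cells as measurements of fixed, embedded material.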